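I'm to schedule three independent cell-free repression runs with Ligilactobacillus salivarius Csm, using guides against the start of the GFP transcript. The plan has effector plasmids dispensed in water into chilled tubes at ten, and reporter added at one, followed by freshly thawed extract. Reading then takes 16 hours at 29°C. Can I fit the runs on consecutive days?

One component goes in well before another, and order of addition can determine whether an assay shows anything. Is this pre-expression? That helps Cascade, but can cancel Csm repression for reasons nobody has established, and I don't want to schedule three false negatives.

For that to happen, though, Csm has to be made during the wait. DNA in water makes nothing. Both plasmids first meet the extract at one, so this is simultaneous addition, and the targets are already early.

Each read will finish at about five the next morning, leaving the instrument free in good time. I'll book three consecutive days and leave the plan alone.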